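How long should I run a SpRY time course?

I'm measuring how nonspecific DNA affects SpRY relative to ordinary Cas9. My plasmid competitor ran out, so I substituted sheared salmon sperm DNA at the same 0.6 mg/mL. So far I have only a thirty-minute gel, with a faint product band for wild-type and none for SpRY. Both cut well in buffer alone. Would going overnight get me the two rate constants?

Extending the incubation is the natural first move, but lower the salmon DNA before you try it. Weight for weight, it can be a much harsher competitor than plasmid. At your concentration, a PAM-relaxed enzyme may never rise above background during a practical assay. Your faint wild-type band may reflect a quick burst that ended at a low level, which one time point cannot distinguish from slow cutting.

Set up 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, with target already mixed in when the ribonucleoprotein arrives. When you have plasmid again, give it its own series. Collect points within seconds and continue for roughly two hours.

Plot cleaved target over total target and fit A(1 − exp(−kt)), using two such terms if the data justify them. Never fix A at one or rescale to the last point, since the main wild-type effect may be in A. Compare both parameters at a dose where SpRY cuts measurably, and list empty lanes as below detection. Exact effects may vary, so confirm with a second guide.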